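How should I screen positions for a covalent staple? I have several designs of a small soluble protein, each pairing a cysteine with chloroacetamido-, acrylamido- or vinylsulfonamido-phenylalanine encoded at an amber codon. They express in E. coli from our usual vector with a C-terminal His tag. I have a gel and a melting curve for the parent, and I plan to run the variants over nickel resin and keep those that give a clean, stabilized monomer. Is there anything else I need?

**Best answer:** Take the tag out of the genes first. With these three residues, His tagging and nickel purification can give dimers and oligomers even at good staple sites, so your screen could discard your best design. Cleaving the tag afterward may be too late. A TAA stop before the tag is enough.

1. Express the untagged variants and choose an ion exchanger and pH from your protein's isoelectric point and stability. The conditions below suit sperm whale myoglobin.
2. Lyse in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0. The mild acidity should also slow thiol reactions.
3. Load clarified lysate onto SP Sepharose Fast Flow. Elute with a linear gradient to 500 mM NaCl in the same buffer over 60 minutes at 1 mL/min.
4. Check fractions for amber-truncated chains, which the tag would have excluded.
5. Pool, concentrate with a 10 kDa filter, and incubate overnight near pH 8.5 to help remaining staples close. Do this before judging any position.
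6. Exchange into 50 mM potassium phosphate, pH 7.0.
7. Run SDS-PAGE beside the parent and estimate stapled, parent-like and dimeric fractions by densitometry. Long-range staples migrate faster. Some designs may still contain roughly a quarter dimer, which you can remove on Superdex 75 in the pH 7.0 buffer.
8. Confirm chloroacetamide closure by a 36 Da loss. The other two close without a mass change, so add iodoacetamide and look for the 57 Da gain that marks unreacted cysteine.
9. Measure melting temperature, activity and retention of any cofactor, since a complete staple can fail to stabilize or can impair function.

If closure stays incomplete, try chloroacetamide before moving the site.

The evidence against tagging is qualitative and limited to myoglobin, and the cause could be the tag, resin or buffer. If your protein is hard to purify untagged, compare both routes on one design.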